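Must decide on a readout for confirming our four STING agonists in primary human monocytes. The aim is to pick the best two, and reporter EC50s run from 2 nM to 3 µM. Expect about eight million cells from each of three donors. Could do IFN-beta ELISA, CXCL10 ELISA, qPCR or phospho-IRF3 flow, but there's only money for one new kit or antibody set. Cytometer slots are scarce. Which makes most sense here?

Buy the IFN-beta ELISA. It measures a direct, functional product of STING activation, handles full dose responses easily and needs no cytometer. Choose a kit sensitive to around 10 pg/mL or better.

For each donor, I'd run it this way:

- Seed 100,000 monocytes per well in 150 µL in a 96-well plate and rest them for two hours.
- Test eight fivefold dilutions in duplicate, starting around 1 µM for the strongest compound and 100 µM for the weakest, solubility permitting. Primary cell potency can shift considerably.
- Include matched vehicle and, if available, 2'3'-cGAMP at about 50 µM. Altogether this takes roughly seven million cells.
- Collect 50 µL of supernatant at six hours and the rest at 24, since a slow agonist can keep gaining apparent potency after a fast one has settled. At each time, pool the duplicates to save ELISA wells and freeze two aliquots. Inspect the cells, since STING activation can kill monocytes and bend curves downward.

Budget for three ELISA plates, and test a few top-dose samples first to set the dilution. Rank by potency and maximum response within each donor at each time, then choose the two that perform consistently. If the top two change with time, go by the exposure closest to your intended use. Absolute output will vary, and STING variants can change the order.

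CXCL10 is the better purchase if a sensitive IFN-beta kit is unaffordable, though its amplified signal can hide efficacy differences. If you already have qPCR reagents, freeze lysates of spare cells given the top doses or vehicle for six hours so IFNB1 can rescue a weak secretion result. Phospho-IRF3 flow is better suited to mechanism than to this ranking.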